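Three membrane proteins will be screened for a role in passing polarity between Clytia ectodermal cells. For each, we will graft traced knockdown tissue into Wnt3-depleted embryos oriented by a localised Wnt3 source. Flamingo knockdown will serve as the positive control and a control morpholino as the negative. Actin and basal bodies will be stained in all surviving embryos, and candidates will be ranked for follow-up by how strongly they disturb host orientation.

Ranking all survivors could reward whichever morpholino most impairs healing. An unintegrated graft, typically a protruding rosette within a collar of elongated cells, can impose an aboral pole on a wide area without any gene being depleted.

Eligibility will therefore be settled first, from actin alone, in deep stacks of unflattened embryos. Any protrusion, rosette or smooth collared border, assessed against ungrafted epithelium, will exclude a graft from ranking. Exclusions will be tabulated by morpholino and examined separately.

For eligible grafts, we will calculate centroid-to-basal-body angles as atan2(Δy, Δx), counting offsets shorter than 1 µm separately as unpolarised. Circular means and spreads for donor cells and oral, lateral and aboral neighbours will be compared with negative controls across embryos.

Flamingo should reverse aboral neighbours and leave the others aligned. Because closeness to Wnt3 can suppress this, we will measure source distance and reject no candidate on nearby grafts alone.

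This benchmark is tentative, and other genes may differ. Each hit must recur in flat mosaics made by injecting morpholino and tracer into one blastomere at roughly sixteen cells.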